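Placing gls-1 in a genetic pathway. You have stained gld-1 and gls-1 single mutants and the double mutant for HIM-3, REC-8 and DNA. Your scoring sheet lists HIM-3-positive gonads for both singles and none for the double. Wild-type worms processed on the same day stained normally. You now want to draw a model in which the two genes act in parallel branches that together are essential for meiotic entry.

A model drawn from this sheet would explain a block that is not there. Germ cells in gld-1 gls-1 animals enter meiosis although HIM-3 is undetectable, so essentially full entry can look like none. Losing RNA regulators can silence a readout while sparing the event. Your wild-type slides show only that the antibody works.

Rescore before drawing any arrows. Stain double mutants about 24 hours after mid-L4 with anti-phospho-SUN-1, anti-REC-8 and DAPI. Include wild type, use gld-3 nos-3 as the negative control, and check penetration with GLH-2.

A positive germ line has a sharp fall in nucleoplasmic REC-8, crescent-shaped nuclei, and a zone of nuclear-envelope phospho-SUN-1 beyond that boundary. Scattered stained nuclei may be mitotic. A negative germ line keeps nucleoplasmic REC-8 throughout and has neither meiotic shapes nor meiotic staining.

Build the pathway from the corrected fractions. Entry in the double mutant rules out an absolute requirement for the pair, although both genes may still contribute. HIM-3 loss is documented for only one allele combination, so try both markers on any new genotype.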